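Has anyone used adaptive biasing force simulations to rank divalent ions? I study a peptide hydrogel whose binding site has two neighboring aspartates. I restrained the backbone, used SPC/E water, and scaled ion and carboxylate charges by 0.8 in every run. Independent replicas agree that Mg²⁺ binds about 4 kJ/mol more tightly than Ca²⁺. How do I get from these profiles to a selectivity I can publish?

Your sampling method is suitable, but each ion needs its own calibration. Calcium retains more charge than magnesium when coordinated by oxygen. A factor of 0.8 can thus suit magnesium yet underbind calcium, giving a spurious preference of around 3 kJ/mol at a single carboxylate. All your replicas would share that error. You cannot simply subtract it twice, because it need not add across carboxylates.

1. Set up each ion with acetate. Use 0.80 for the magnesium system and 0.85 for the calcium system, including acetate's charges, and keep both neutral.

2. Sample the ion–carboxyl carbon distance together with the ion's water coordination number, as dehydration is slow. Choose switching radii that give six waters around bulk magnesium and seven around calcium.

3. Integrate the unbiased distribution into bound and unbound populations, Pb and Pu. Then use ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). Vu is the volume available to the unbound ion. In dilute solution, log₁₀γ ≈ −0.52z²√I for charge z and ionic strength I.

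4. Count ion–carbon distances under 0.4 nm as bound, then vary that boundary. It omits solvent-shared pairs that experiments may include.

5. Adjust each factor until acetate binding lies in the target range, roughly −7 to −3.5 kJ/mol for magnesium and −7 to −2.5 for calcium. Ion–oxygen distances should stay around 0.21 and 0.23 nm, respectively.

6. Rerun your site with those parameters, biasing the distances to both carboxyl carbons along with hydration. Repeat with another backbone conformation, since slightly different spacing can shift selectivity by several kJ/mol.

Publish the peptide's ion difference next to acetate's, and attribute selectivity to the site only where it clearly exceeds that reference. Treat a margin of 1 or 2 kJ/mol as undecided. The target ranges are broad, and 0.85 rests on an acetate fit, so compare with a titration of your peptide if you can.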